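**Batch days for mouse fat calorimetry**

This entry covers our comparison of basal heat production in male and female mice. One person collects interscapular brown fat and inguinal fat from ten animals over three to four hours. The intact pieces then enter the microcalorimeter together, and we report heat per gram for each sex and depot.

1. Collect directly into prewarmed high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, which keeps explants fed.
2. Hold at 37 °C for six hours at most, because basal output stays near fresh levels for that long.
3. Avoid ice. Even with BIOPS and rewarming, it can halve brown fat's baseline.
4. Compare basal heat per gram with freshly harvested tissue of the same sex and depot, since limited evidence leaves small losses possible.
5. Never substitute an agonist test for that comparison, because stimulated output can survive when the baseline has fallen.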